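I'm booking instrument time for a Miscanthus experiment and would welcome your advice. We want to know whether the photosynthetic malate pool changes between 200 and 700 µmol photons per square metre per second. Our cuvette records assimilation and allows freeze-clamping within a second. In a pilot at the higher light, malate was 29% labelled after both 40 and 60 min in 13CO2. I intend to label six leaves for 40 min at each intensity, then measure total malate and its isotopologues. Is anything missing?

You need harvests in the first 20 s, and you need to measure aspartate. Your 29% caps the photosynthetic pool, but may also contain malate that acquires label over minutes for unrelated reasons. A light effect at 40 min could come from either source. Aspartate, which is formed from the same oxaloacetate and has little inactive pool, lets you follow the rapid component.

Do the following at each intensity.

1. **Collect early leaves.** Once assimilation is stable, clamp replicates after 0, 5, 10, 15 and 20 s of labelling. Add 1 and 2 min harvests, and retain the 40 min one.
2. **Verify the pulse.** Over 0–5 s, the amounts of singly labelled (m1) malate and aspartate together should rise at least as fast as net CO2 assimilation. This says nothing about the active fraction.
3. **Verify the clock.** Aspartate's unlabelled share (m0) should decay in one phase, normally passing below 10–20% inside two minutes.
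4. **Estimate the pool.** Using unaveraged 0–20 s samples, regress percentage malate m0 on percentage aspartate m0. With intercept a, the active percentage is 100 − a. Give its confidence interval, and let the residuals confirm the linear window, especially in dim light.
5. **Convert to amounts.** Of total malate T, T × (100 − a)/100 is active. Deduct the remainder from the m0 amount, leave m1–m4 alone, and rescale to 100%.
6. **Inspect the result.** Expect m1 to crest near 75–90% and m0 to be almost gone by two minutes. Slower pools can push it negative afterwards. Matching aspartate early on merely reflects the fit.

Inactive aspartate would exaggerate the pool, whereas malate turning over more slowly than aspartate would shrink the estimate. The approach is untested at low light, where the plateau's excess may be small, and other groups' findings vary. Compare it with your 40 min estimate at both intensities before claiming a light response.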